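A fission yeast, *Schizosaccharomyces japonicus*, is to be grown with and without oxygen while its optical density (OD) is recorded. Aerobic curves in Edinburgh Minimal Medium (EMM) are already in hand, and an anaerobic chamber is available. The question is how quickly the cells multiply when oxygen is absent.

Cells leaving air carry lipids that support a few divisions, so early growth proves little. Therefore, grow an anaerobic EMM preculture through exponential phase, then inoculate an EMM pilot at your intended temperature. Exponential growth makes ln(OD) linear in time, with slope μ and doubling time ln(2)/μ.

Because hopanoids replace its sterols, this yeast needs none added and can reach roughly aerobic rates in EMM at 37 °C. However, laboratories get different EMM results for unknown reasons, so let your pilot decide. Tested alternatives are yeast extract with supplements (YES) and buffered, supplemented yeast nitrogen base.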